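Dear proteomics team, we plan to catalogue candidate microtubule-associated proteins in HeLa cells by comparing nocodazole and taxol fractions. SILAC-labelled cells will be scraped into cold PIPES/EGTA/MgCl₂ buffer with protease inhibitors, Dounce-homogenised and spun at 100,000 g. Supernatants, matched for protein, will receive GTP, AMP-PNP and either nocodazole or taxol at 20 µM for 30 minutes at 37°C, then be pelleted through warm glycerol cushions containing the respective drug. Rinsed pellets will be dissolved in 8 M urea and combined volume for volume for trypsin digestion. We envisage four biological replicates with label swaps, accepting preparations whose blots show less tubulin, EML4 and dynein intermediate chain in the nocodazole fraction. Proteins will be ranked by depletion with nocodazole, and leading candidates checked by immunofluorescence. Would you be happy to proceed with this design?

The first thing to trace is where tubulin goes during the clearing spin. If microtubules were stabilised before lysis, they would be discarded at 100,000 g together with their binding partners, and later fractions could mislead. Here the drugs are added only after clarification. Cold homogenisation depolymerises most HeLa microtubules, so both arms start with comparable soluble tubulin and associated proteins. Some proteins on cold-stable structures will be lost, which limits coverage without undermining a list of candidates.

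Warming a concentrated extract can also produce aggregates that pellet independently of microtubules. Both arms receive the same incubation, nucleotides and cushion, however, so this material should show little dependence on the drug. Warm cushions containing taxol protect the polymer during sedimentation, and failed assembly or ineffective nocodazole would appear in the tubulin, EML4 and dynein blots. AMP-PNP will favour tightly bound kinesins and may bring their cargo along, but indirect partners are reasonable entries in a candidate catalogue.

A subtler failure could arise after the blots had passed. Matching the two pellets for protein would inflate the sparse nocodazole sample and distort the ratios. The design avoids this by matching the supernatants and then combining pellets volume for volume, preserving the true difference in recovery. Software that centres SILAC ratios could shift their baseline, but a common shift leaves the ranking intact. Exchange of binding partners between labels is also excluded, because mixing follows denaturation in urea. Label swaps should expose labelling bias and unlabelled contaminants. Finally, some basic or RNA-binding proteins may stick to microtubules only in an extract, which is why the planned immunofluorescence is a suitable next step.

The design can proceed as planned. None of these risks appears likely to overturn the ranking, and confidence is reasonably high that it will enrich for real microtubule partners. The remaining uncertainty concerns which candidates associate inside cells, and the proposal already treats that as a matter for follow-up.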